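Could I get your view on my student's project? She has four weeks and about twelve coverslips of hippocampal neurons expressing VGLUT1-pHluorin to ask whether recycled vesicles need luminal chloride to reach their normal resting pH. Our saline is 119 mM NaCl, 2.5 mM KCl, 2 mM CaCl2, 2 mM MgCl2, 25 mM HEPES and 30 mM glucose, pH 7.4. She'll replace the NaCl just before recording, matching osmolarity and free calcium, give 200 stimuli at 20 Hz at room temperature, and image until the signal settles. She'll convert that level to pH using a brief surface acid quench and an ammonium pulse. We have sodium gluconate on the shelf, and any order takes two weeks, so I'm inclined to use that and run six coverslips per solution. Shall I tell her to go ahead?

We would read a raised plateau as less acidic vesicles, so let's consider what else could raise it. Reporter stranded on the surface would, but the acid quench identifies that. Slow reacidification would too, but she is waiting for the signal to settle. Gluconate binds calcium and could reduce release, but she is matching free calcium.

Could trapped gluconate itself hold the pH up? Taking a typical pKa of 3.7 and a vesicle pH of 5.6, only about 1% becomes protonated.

That is a small load, and it would tempt us to approve. But what would a plateau let us claim? It would show incomplete acidification in vesicles filled with gluconate and 25 mM of an artificial buffer. To call that a need for chloride, we must assume the result would hold with a different filling, and her two solutions never test this.

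Our estimate gives no hint that the assumption fails. It took experiments on this preparation to show that it does, though the data are limited. In low chloride, gluconate with 25 mM HEPES can leave a plateau, whereas vesicles reach their normal pH if HEPES is cut to about 5 mM. What survives that change is slower acidification. Matching HEPES between the arms therefore does not protect her.

Tell her to use the gluconate on the shelf, but make the main comparison in 5 mM HEPES, with four coverslips in chloride and four in gluconate, still matching osmolarity and free calcium. Use the remaining four, two per anion, at 25 mM as a small check for the buffer effect. She should image long enough that slow recovery isn't mistaken for a plateau. Recovery in low HEPES would mean that normal resting pH is reachable with most chloride removed, although at least 10.5 mM remains from the other salts.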